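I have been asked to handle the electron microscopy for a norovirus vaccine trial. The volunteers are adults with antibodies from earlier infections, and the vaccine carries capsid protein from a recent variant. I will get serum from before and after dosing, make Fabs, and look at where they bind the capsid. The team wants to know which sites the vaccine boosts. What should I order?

Normally I would order only the vaccine capsid, but an empty site would not establish a lack of boosting. With influenza H2 vaccination, human Fabs can newly appear on previously encountered H1 while remaining unseen at that site on H2. That comes from one person and one epitope, so for norovirus I will assume a miss is possible. I will order an older variant's capsid too, map both bleeds on each separately, and check new older-capsid-only sites for a rise by quantitative competition on that capsid. My report will call empty vaccine-capsid sites "undetected."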